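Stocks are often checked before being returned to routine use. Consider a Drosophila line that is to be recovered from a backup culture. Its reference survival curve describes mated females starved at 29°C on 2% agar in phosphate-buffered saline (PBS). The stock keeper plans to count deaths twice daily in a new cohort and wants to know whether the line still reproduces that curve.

The choice of PBS becomes a concern when an experiment needs late starvation samples or treats survival as a measure of reserves. Females of at least one genotype die sooner on it at 29°C than on agar with the holidic diet's minerals and buffer.

Here, however, the reference curve was obtained on PBS, and reproducing it is the whole purpose. Changing medium could make an unchanged stock look different. Use the original PBS recipe, match age, density, humidity and transfer schedule, and compare the curves as usual.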